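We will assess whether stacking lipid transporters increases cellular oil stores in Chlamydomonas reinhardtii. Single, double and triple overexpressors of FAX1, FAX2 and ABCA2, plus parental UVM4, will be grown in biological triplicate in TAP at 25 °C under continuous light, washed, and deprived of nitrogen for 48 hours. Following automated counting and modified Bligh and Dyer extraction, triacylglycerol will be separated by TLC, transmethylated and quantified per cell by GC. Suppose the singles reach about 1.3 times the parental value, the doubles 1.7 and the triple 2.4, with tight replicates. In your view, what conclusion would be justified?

I first check whether carbon could run out. TAP supplies about 17 mM acetate, or 400 mg of carbon per litre. Assuming roughly two million cells per millilitre and 10 pg of triacylglycerol each, the parent makes 20 mg/L and the triple about 50 mg/L. Starch and respiration also take carbon, but photosynthesis adds some, and a shortage would tend to compress the differences.

Next I consider the denominator. Cells divide roughly once after nitrogen removal, so a line dividing less could hold more oil per cell. Explaining 2.4-fold that way would require more than a whole missed doubling, graded with transgene number, and nothing here suggests that. Larger cells would still contain the extra oil measured.

Finally I compare the increments: 1.3 squared is about 1.7, and 1.3 cubed is 2.2, close to 2.4. Each addition therefore gives a similar proportional gain.

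I would conclude that stacking FAX1, FAX2 and ABCA2 progressively increases triacylglycerol per cell in these lines, reaching about 2.4 times UVM4 after 48 hours without nitrogen. The pattern fits cumulative, roughly multiplicative contributions, though it does not by itself establish synergy, faster transport or higher yield per litre.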